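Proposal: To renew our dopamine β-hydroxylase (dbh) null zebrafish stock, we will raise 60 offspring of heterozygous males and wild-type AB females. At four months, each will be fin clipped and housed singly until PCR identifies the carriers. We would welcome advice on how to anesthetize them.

Review: These fish will be anesthetized before their genotypes are known, so I checked whether the group could conceal animals that tolerate less than the rest. A shared dose can selectively kill such animals. In this line, adult homozygotes often die after the routine tricaine dose, for unknown reasons, and any group that might include them needs 0.08 mg/ml from the first fish.

Your cross cannot produce them, however. Every offspring inherits a working allele from its AB mother, and no problem has been reported in heterozygotes.

Use the ordinary 0.16 mg/ml of buffered tricaine, made from 8 ml of 4 mg/ml stock and 192 ml of system water. Clip once each fish ignores a gentle tail pinch, and let it recover in fresh water.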